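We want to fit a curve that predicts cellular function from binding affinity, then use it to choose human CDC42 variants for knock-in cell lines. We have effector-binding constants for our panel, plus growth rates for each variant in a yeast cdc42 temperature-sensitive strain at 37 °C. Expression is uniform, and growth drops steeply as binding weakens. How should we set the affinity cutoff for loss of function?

Validate the growth values before fitting anything. Yeast Cdc42 may survive the shift and keep occupying partners. That would selectively penalize weak binders despite uniform expression, so your cutoff would condemn variants that work adequately alone.

1. Transfer the identical constructs to a strain with doxycycline-repressible chromosomal CDC42. Include a partly impaired variant with normal binding as a reference.
2. Deplete the yeast protein and confirm its absence with a blot that tells it from the human one.
3. Measure growth at 30 °C and 37 °C, comparing hosts at 37 °C to exclude temperature effects.
4. If weak binders alone improve, re-express the temperature-sensitive protein to test for competition.
5. Fit growth in the depleted host against log affinity, and choose your cutoff from that curve.

Retest the good growers as well, because wherever a protein self-associates, resident subunits can cover up a defect. Published experience is inconsistent, and your two hosts may agree. Establish that variant by variant, since no general correction factor exists.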